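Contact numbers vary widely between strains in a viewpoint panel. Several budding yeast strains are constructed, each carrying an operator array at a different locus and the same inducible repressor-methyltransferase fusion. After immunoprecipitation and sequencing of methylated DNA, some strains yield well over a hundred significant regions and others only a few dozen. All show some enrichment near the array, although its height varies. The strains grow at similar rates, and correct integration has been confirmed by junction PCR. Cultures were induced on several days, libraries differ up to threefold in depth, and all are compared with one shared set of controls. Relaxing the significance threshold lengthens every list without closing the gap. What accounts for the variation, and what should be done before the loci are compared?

The likeliest explanation is unequal detection sensitivity. The varying local peaks suggest that some viewpoints label DNA more efficiently than others, and deeper libraries turn more weak signals into significant calls. Relaxing the threshold corrects neither problem, so the counts cannot yet rank the loci.

Array length is the first suspect. Operator repeats contract in both bacteria and yeast, and junction PCR confirms position without showing how many remain. Each array should be sized by Southern blot or long-read sequencing, ideally from the DNA actually assayed, and shortened clones replaced. Induction is next, because the same construct can give different enzyme levels on different days. A western blot tests this, while methylated and unmethylated spike-in DNA reveals differences in immunoprecipitation. Shared controls cannot correct either batch effect.

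The quickest diagnosis uses the existing reads. All libraries should be downsampled to the same number of usable fragments, regions called again, and the counts plotted against local enrichment, with points colored by induction day. A gap that closes implicates depth, a trend with local enrichment implicates labeling efficiency, and grouping by day implicates induction or processing. Local enrichment is best measured across the flanks, since the summit may saturate.

Placement may also contribute. An array within about 3 kb of a nuclear pore attachment site can detect far fewer distant contacts despite good local labeling, probably because tethering restricts its motion. Counts should therefore also be plotted against distance to the nearest binding peak of the pore protein Mlp1, and loci compared at similar distances. Moving a close, low-count array to about 7 to 9 kb from the nearest peak tests this explanation.

For the definitive comparison, three independent clones per locus, with matched arrays, should be induced at the same density for the same time. Every batch should include all viewpoints and its own no-array control expressing the fusion. Freezing verified clones immediately and minimizing passage limits further contraction. Enrichment should then be compared over a common set of nucleosome-depleted regions, with batch in the model and cis and trans signal treated separately. Scaling to the local peak is a useful check, but cannot recover contacts that were never detected.

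Differences that persist may well be biological, particularly near centromeres and telomeres, which cluster in yeast. If labeling cannot be matched, Hi-C or Micro-C provides an independent comparison of broad patterns, although individual distant contacts usually need targeted 3C.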